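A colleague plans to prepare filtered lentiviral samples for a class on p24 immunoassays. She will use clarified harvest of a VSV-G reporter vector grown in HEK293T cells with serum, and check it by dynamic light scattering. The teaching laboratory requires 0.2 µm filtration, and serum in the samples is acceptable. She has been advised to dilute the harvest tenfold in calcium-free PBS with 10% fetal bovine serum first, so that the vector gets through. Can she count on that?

Yes. That treatment essentially removes the 400-500 nm peak formed by clustered vector, and the freshly dispersed particles pass a 0.2 µm filter. With PBS alone, serum protein is too scarce relative to virus, the clusters persist, and about half the p24 stays behind.

She should keep the full tenfold dilution, since twofold only shrinks the peak, and make the final serum concentration 10% v/v. She should also hold the pH below 7.4 and filter promptly. Serum-containing medium that turns alkaline develops a calcium-dependent peak near 200 nm within hours.

To document the starting material, she should size an unfiltered aliquot diluted in plain PBS. She should then read the serum dilution and a matching serum blank before and after filtration, at fixed attenuation and measurement position, to see that the signal above the blank survives.

The plan is approved. She should disperse, filter and measure p24 recovery, using the same diluent on both sides of the filter because it affects the reading, and label the class samples with the post-filtration value.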